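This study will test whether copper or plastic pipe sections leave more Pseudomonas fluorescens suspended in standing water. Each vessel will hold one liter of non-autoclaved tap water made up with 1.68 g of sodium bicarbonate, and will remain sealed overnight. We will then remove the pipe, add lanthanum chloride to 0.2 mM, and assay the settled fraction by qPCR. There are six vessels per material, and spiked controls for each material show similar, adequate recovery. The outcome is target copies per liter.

**Suitability of the concentration step.** Lanthanum can fail to enrich bacteria from fresh tap water even when it performs well in autoclaved water. Low alkalinity is the suspected reason, and the remedy is to supply about 20 mM bicarbonate beforehand. Our vessels already contain that amount, because 1.68 g per liter is 20 mM. The controls also confirm recovery of this species under both conditions. We will therefore use the procedure unchanged, with no further supplement or pH adjustment.

**Processing.** After lanthanum addition, samples will be mixed for 20 minutes and left to settle for 60 minutes. We will remove the upper 90% and homogenize the remainder before extraction.

**Calculation.** Copies per liter will equal the floc-phase concentration multiplied by its volume, divided by the starting volume and by overall recovery relative to a directly extracted spike.

**Comparison.** Technical replicates will be averaged within each vessel. We will compare log-transformed values using Welch's t-test and report the ratio of geometric means with its 95% confidence interval. Any nondetects will be reported with the detection limit.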